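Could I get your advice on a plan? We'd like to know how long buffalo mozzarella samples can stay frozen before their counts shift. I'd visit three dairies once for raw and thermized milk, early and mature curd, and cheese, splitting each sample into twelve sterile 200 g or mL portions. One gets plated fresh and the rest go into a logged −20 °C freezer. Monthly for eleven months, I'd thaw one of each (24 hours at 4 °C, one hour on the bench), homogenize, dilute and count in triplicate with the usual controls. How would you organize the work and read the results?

Dairy hygiene may change over the year, but each frozen portion is compared with its own fresh count, so later changes at the dairy cannot affect that comparison. Season would matter only if it brought flora with very different freezing tolerance. That slightly limits generalization, but collecting once is the right way to isolate storage time.

I also considered growth during thawing, which could hide losses. However, a 200 g portion spends much of those 24 hours near or below freezing, and injured cells need time to recover, so growth should be small beside a meaningful shift of about 0.5 log.

I'd go ahead as planned. Mix the milk well, spread curd and cheese pieces evenly among portions, and chill promptly, since curd is still fermenting. Plate the fresh portion when its companions enter the freezer, spacing those out to freeze evenly. You will have 15 series and 165 frozen portions, and staggering the dairies gives three manageable sessions of five samples a month. Keep media and incubation constant, and plot log change from fresh for each material and organism group, with dairies as your replicates. Set a tolerance beforehand, such as 0.5 log, and report the last month before the change consistently exceeds it. An early drop followed by a plateau suggests freeze-thaw injury, while a continuing decline reflects storage. Expect coliforms and other Gram-negatives to fall sooner than enterococci or staphylococci. If a group already fails at month one, report that no acceptable storage period was demonstrated and plate it fresh.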